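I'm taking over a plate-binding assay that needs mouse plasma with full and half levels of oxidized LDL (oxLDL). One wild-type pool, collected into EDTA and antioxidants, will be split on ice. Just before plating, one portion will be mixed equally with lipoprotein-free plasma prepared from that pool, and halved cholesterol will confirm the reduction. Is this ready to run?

Dilution might ordinarily change background protein binding, but our diluent supplies the same plasma proteins. What makes me pause is letting a total vouch for one modified component. That fails if the extent of modification comes to differ between groups. In wild-type mice given the secretion blocker 4APP, LDL can halve while the rest becomes nearly twice as oxidized, so oxLDL barely changes and has to be measured per mL.

The reason for that is unknown, but any such offset requires an opportunity for the particles to change. Mine have essentially none. They come from one protected pool and are diluted outside the animal moments before use. Oxidation per particle is the same in both tubes, so half the particles means half the oxLDL.

I'll run it as written, mixing equal volumes and using cholesterol to confirm the dilution.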